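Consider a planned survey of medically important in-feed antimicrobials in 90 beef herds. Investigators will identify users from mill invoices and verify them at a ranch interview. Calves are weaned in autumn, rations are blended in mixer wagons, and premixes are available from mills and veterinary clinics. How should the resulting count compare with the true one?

Verification here depends on a second source whose omissions may overlap those of the first. Wherever that is so, two negatives are scarcely stronger than one. Genome software, for example, can drop a real plasmid from both its assembled sequences and its graph, possibly during cleaning, and the analyst must return to the raw reads to find it.

The item at risk on a ranch is a clinic premix tipped into the wagon. No mill records it, and a rancher questioned months later may omit it. The count would then run low while appearing fully verified.

In dairy herds, this route can hide about half the users despite exact agreement between invoices and interviews. The size is poorly established, and the effect in beef herds needs checking. The investigators should therefore report "at least N herds" until they have every attending clinic's prescriptions and sales. They should search those sales for each prescription lacking a mill delivery before declaring it unfilled, and add every purchasing herd to the count.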